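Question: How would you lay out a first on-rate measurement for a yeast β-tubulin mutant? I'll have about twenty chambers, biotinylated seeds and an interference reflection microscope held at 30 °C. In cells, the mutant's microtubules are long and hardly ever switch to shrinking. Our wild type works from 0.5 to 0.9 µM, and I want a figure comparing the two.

Best answer: You know the working range for only one of your proteins. A seed is useful when the solution is rich enough to extend it but too lean to form polymer unaided, and where that interval lies depends on how well the subunits stick together. Rare catastrophes suggest that yours may stick unusually well. Copy the wild-type layout and you could spend all twenty chambers above the mutant's limit, without getting an on-rate.

Mutants that favor assembly sometimes yield kinetics only at concentrations too low for wild type, perhaps threefold below the usual ones. Spend six chambers on pure mutant at 0.9, 0.7, 0.5, 0.3, 0.2 and 0.1 µM, and three confirming wild type. Get rates at several workable concentrations, then fit v = kC − b. The slope k reflects the apparent on-rate, so your figure can compare slopes even if the ranges never meet.

Dilution doesn't always succeed. In that event, limited evidence supports mixing the proteins 1:1 at totals of 0.5, 0.7 and 0.9 µM, each paired with wild type at the same total. Check that 0.45 µM wild type cannot grow alone, and caption the slope as the mixture's, since one ratio can't establish the pure mutant's kinetics.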